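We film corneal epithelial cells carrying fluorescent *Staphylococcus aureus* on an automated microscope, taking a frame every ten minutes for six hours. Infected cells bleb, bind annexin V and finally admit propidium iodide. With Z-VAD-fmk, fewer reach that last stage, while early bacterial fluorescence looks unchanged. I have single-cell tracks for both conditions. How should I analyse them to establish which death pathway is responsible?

Those tracks cannot yet identify the pathway. Cytosolic *S. aureus* secretes staphopain A, a cysteine protease that brings on the same blebbing and annexin staining, and Z-VAD-fmk inhibits it as well as caspases. Early bacterial growth does not require it, so your fluorescence channel would give no warning. It can account for most early lysis, which makes even partial inhibition important. The evidence for inhibition comes from purified enzyme, so check your own system.

1. Film wild-type, staphopain A-deficient and complemented infections, each with drug and vehicle, alongside uninfected wells.
2. Extend recording to ten hours or beyond, since the mutant kills late and you need deaths to detect protection.
3. At each time, subtract the matched uninfected fraction of propidium-positive cells, then compute 1 − (drug fraction / vehicle fraction). A benefit in mutant infections implies another target. Its absence leaves both direct inhibition and caspases downstream of staphopain possible.
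4. Repeat in caspase-knockout cells to test necessity. Also add a caspase reporter to the parental cells and see whether it lights up before rupture. Late activation does not show that caspases caused death.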